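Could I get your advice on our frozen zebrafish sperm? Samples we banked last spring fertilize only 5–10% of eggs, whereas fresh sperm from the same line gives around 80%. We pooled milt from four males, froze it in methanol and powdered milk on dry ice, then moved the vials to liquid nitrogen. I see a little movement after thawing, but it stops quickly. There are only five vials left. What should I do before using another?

Test your thawing and IVF on freshly frozen wild-type sperm first. My best bet is freezing damage, but delay after thawing could also explain this and is still fixable. Even 5–10% gives 10–20 embryos from 200 eggs, usually enough to recover a line.

1. If the original males or other carriers are alive, breed them and bank more now.
2. Freeze practice vials the same way. Cooling on dry ice varies with contact, so use a consistent setup, typically cryovials inside 15 ml tubes buried for 20 minutes, then straight into nitrogen.
3. Have good eggs ready before thawing. For a 10–20 µl sample, thaw at 33°C for about 10 seconds, add 70 µl of Hanks' solution, mix with eggs immediately and activate with 750 µl of water. Motility lasts under a minute even normally, so don't stop to inspect it.
4. Fertilize some of the same eggs with fresh sperm to check their quality.

If practice vials give roughly 25% or better, retry one banked vial. Another poor result implicates that freeze or its storage, so check the nitrogen logs. If practice vials also fail, vary thawing and freezing separately.

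Should rates stay low, use several pooled clutches per vial and raise every embryo, or ask ZIRC or EZRC for help while you still have three.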